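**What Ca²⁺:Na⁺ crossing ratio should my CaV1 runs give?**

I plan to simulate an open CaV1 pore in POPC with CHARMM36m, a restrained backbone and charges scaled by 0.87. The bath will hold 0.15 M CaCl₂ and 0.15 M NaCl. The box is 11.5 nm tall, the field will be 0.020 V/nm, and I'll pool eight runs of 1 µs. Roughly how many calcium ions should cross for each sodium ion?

**Best answer**

Start with how hard you are driving the system. Forcing a slow process gives you more events, but their proportions are trustworthy only if the forcing leaves the competition between them alone. Once the energy supplied is an appreciable part of the barriers that sort winners from losers, you can't assume that it does.

Your effective voltage is 0.87 × 0.020 V/nm × 11.5 nm, or 200 mV, worth about 20 kJ/mol per elementary charge. Sodium is held back by a barrier of roughly 33 kJ/mol, the cost of squeezing past calcium in the filter. The field probably eases that passage or weakens the block, although the explanation is unsettled. You would count too much sodium, and might dismiss a selective model as broken.

Expect about one to one. The same kind of pore gives a few tens to one at 100 mV, so this ordinary sampling voltage hides more than a tenfold preference.

For a physiologically relevant ratio, halve the field to 0.010 V/nm and extend the total to around 40 µs. That should yield some 160 calcium crossings and a handful of sodium crossings, so quote a counting interval. If you also run your original field, report it separately, labelled as 200 mV, and never pool the two sets.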